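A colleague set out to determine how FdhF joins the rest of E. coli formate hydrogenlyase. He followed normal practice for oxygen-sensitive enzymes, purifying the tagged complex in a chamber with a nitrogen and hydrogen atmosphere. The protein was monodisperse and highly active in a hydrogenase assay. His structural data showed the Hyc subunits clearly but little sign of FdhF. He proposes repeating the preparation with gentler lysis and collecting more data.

Neither change is likely to help. Purifying under hydrogen protects hydrogenase activity but leaves only traces of FdhF, whether cells are sonicated or pressure-lysed. He should instead work in air from lysis onward, which keeps FdhF on some complexes, and confirm its co-eluting 80 kDa band by mass spectrometry before collecting data. The price is a damaged [NiFe] site and much lower activity, so the contacts must be reported as air-exposed. Because support for this is limited, he should compare FdhF-to-HycE ratios from one batch purified both ways.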